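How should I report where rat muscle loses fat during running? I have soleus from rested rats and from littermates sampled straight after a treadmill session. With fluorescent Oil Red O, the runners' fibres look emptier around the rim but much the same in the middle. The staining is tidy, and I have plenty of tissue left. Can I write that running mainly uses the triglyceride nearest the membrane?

Best answer: Restain your spare tissue with BODIPY 493/503 before writing that sentence. Oil Red O can produce a rim-only loss even when droplets are being used throughout the fibre. Expect it to miss about half the droplets BODIPY shows, possibly because of high background. It may also stain membrane lipids at the edge. Tidy slides and small p-values cannot rule out an error that every section shares.

1. Put rested and exercised cryosections on the same slide. Fix them, label laminin and fibre type, and apply BODIPY for 20 minutes in the dark.
2. Use 488 nm excitation and state your emission window. Collecting at 570–650 nm, well above the green peak, has been proposed for triglyceride specificity.
3. Finish imaging within about a day, because droplet counts can drop even while stained area holds.
4. Split each fibre into rim and centre, trying both 2 and 5 µm rims. The narrower one may better represent subsarcolemmal lipid.
5. With uniform thresholds, compute 100 × stained area / region area, plus droplet density and size. Test the interaction between region and exercise group, with rats as the replicates.
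6. Begin with 13 or more fibres per type per rat, then repeatedly subsample a larger pilot set to see when the means settle.
7. Follow the same fibres through serial sections and calculate the coefficient of variation, 100 × SD / mean. Your effect should exceed it. Rough guides are 6% for BODIPY and 9% for Oil Red O.

The evidence for this bias is sparse and human, so run both dyes on neighbouring rat sections. BODIPY is not proven unbiased either, and electron microscopy offers an independent check. Until then, report reduced rim staining, explain that central loss may have gone undetected, and leave out preferential use.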